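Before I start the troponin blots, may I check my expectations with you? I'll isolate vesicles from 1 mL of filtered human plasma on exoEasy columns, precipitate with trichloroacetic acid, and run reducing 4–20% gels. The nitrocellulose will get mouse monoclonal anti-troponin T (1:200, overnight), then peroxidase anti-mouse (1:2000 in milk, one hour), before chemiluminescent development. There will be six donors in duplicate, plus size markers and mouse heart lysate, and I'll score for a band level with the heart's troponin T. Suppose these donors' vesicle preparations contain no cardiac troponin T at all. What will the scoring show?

With no cardiac troponin T going in, a positive score would need something else to survive the preparation, bind an antibody and run at roughly 35–40 kDa.

The strongest candidate is human immunoglobulin. Some will come through the column, precipitate with the acid and transfer to nitrocellulose, where your anti-mouse secondary may recognize it. Reduction, however, splits IgG into heavy chains near 50 kDa and light chains near 25 kDa, both well resolved from troponin T on your gradient gel. Misleading you would take a substantial fragment at the right size or heavy smearing from overload, and neither is likely with properly handled samples and a sensible exposure. A strip without primary antibody would identify any such bands.

The reference lane could also mislead, because mouse heart contains mouse IgG that the secondary will detect directly. Those chains also run near 50 and 25 kDa, though, so your markers will distinguish them from the strong troponin T band between them.

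I expect all six donors to score negative in both duplicates, with a clear troponin T band in the heart lysate. You may see bands near 50 and 25 kDa in the donor lanes, but they won't be level with troponin T and won't change the score.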